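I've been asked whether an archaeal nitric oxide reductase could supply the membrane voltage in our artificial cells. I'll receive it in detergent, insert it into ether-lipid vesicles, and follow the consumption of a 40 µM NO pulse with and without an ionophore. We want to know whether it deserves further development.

My guide is one quinol-dependent reductase, so I must check this protein myself. That enzyme's vesicles show clear inhibition by high NO only when uncoupled, which shrinks the apparent stimulation. Modest evidence also has valinomycin, unlike CCCP, slowing it in detergent. Both accelerate its vesicles similarly, so interference there is undemonstrated.

I'll test each ionophore's working dose and solvent on my detergent stock, choosing one without effect. Then I'll run separate traces to zero NO and base my assessment on the uncoupled-to-coupled ratio, reading both slopes at the concentration where activity peaks.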